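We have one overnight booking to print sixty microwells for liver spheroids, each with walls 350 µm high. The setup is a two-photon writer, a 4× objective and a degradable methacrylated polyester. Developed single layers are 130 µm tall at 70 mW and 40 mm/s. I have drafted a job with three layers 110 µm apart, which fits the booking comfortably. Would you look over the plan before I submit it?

Book a short calibration first, because those three layers may not stay together in the developer. Although they overlap by 20 µm, they probably touch only where curing is weak. Walls can need layers about five times closer than single-layer height implies. That factor is only a rough lead, so measure your own limit.

1. Identify faster exposures that single layers also survive.
2. Write 350 µm blocks at spacings from 10 to 110 µm, every 10 µm, across several of those powers and speeds. Match the wells' line spacing and surface treatment.
3. Develop normally, then score shape and measured-to-design height from side views.
4. Keep the widest spacing that reliably produces whole blocks close to 350 µm. Tighten it if they slump or vanish, and suspect overcuring if they are whole but tall.
5. Increase speed while blocks remain sound, and inspect one well before and after development.

Let scan speed make the job fit the night, or print fewer wells. A stronger or slower exposure is unlikely to save widely spaced layers.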